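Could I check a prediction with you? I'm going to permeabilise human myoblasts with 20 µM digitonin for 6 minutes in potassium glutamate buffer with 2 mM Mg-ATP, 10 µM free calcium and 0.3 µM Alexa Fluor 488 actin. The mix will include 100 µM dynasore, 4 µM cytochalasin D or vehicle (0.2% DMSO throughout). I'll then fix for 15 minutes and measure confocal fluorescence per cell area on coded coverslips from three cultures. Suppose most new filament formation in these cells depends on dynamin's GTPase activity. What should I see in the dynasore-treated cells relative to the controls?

You should see clearly less Alexa 488 fluorescence per cell area with dynasore than with vehicle, falling towards the cytochalasin D level, though probably not quite reaching it.

At 0.3 µM, actin is above the critical concentration for barbed ends and below that for pointed ends, and it barely nucleates by itself in six minutes. The retained signal therefore mostly reports growth at barbed ends that the cell provides. Cytochalasin D caps those ends and gives you an approximate floor. Dynasore at 100 µM is several times its half-inhibitory concentration and has direct access to dynamin after permeabilisation, so on your supposition it should remove much of the new assembly. Dynamin-independent growth and extension of existing free ends will leave some signal.

Could the DMSO be shifting assembly itself? It can affect actin at concentrations of several percent, but you have only 0.2%, and it is the same in all three conditions. Any small effect is already in the vehicle baseline, so it would neither mimic nor hide the drop with dynasore.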